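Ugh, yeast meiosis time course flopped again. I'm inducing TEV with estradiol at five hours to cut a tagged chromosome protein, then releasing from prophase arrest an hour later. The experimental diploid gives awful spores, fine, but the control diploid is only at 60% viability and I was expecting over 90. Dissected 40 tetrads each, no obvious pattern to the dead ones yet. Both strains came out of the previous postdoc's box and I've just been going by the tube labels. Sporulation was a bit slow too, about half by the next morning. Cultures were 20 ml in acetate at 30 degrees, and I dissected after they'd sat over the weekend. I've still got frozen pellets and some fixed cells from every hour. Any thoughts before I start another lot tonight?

I'd verify that control before committing another culture to it. With 160 spores, 60% is a real drop.

1. It may not be what the label says, or may carry both TEV and a cleavable allele. A wild-type copy may not fully protect it, since cutting subunits already on chromosomes can destabilise the structure they're in. That varies by protein, so check with the induction test below. Blot both strains' pellets for the tag at five, six and seven hours. Cleavage in the control means you need one in which nothing gets cut. PCR both loci too.

2. The tag, background or arrest may be harmful. DAPI-stain your fixed cells to check arrest and divisions. If release uses GAL-NDT80 with Gal4-ER, your five-hour estradiol is already releasing them.

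3. Poor aeration could explain the slow sporulation, though less readily the deaths. Put 20 ml in a 250 ml flask, shake hard, and check growth on glycerol.

The weekend wait is unlikely to matter. Tally viable spores per tetrad: excess four, two and zero classes suggest meiosis I nondisjunction, while almost never exceeding two suggests a recessive lethal.

Tonight, streak both from frozen stocks and start the PCRs. Then sporulate the control beside a trusted wild type, with and without TEV induction (use a no-TEV strain if estradiol also drives release). Death only with TEV implicates target cleavage or protease toxicity, while death regardless means I'd remake the diploid from verified haploids.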